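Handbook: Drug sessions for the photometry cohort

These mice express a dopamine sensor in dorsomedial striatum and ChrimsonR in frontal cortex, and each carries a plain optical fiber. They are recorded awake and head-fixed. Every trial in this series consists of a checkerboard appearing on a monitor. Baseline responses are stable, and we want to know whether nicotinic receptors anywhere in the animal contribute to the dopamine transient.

Use intraperitoneal mecamylamine. This route can miss nicotinic dependence when dopamine is driven by optogenetic stimulation of cortical terminals, which calls for infusion at the recording site. Here the trigger is a checkerboard, and visual responses are sensitive to systemic dosing, so the existing fibers are sufficient.

1. Record a baseline block, so that each mouse provides its own reference.
2. Inject 10 mg/kg mecamylamine or an equal volume of saline on separate, counterbalanced days. Saline accounts for handling and habituation.
3. Repeat the block after a fixed delay with identical screen settings, so that sessions are comparable. Watch the mouse, because the drug also acts peripherally.
4. Measure the stimulus-locked peaks. Any z-scoring should use one mean and standard deviation across both blocks, since separate scaling can hide a change.
5. Compare 100 × post-injection peak / baseline peak between treatments within mice to isolate the drug effect. Expect to lose roughly half or a little more.

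Report a reduction as a nicotinic contribution whose location remains unknown.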